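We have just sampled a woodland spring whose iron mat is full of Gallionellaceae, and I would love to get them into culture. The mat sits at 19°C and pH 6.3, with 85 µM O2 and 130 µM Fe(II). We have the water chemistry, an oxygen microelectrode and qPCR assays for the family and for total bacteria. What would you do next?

Most people would reach for a semisolid gradient tube, but its growth band has only a fraction of your oxygen and iron, and the agarose may feed heterotrophs. Simply switching to liquid lets cells fall with their oxides onto FeS, where oxygen runs out.

I would build a shelf for them. Allow 2 mL of 0.5% agarose medium to gel in a 10 mL tube. Combine FeS suspension equally with medium, add 1.3% agarose and autoclave. Let 0.7 mL harden on one side at a 45° tilt, so some base stays exposed. Add 4 mL of liquid and cap it with air inside. Throughout, use nutrient-supplemented medium that copies your spring's major ions, pH and alkalinity.

Spend two weeks checking sterile tubes, aiming for your field O2 and Fe(II) right at the shelf. Then add 100 µL of mat diluted 10^-4 to 10^-6, and keep the tubes dark at 19°C for 14 days. Take the shelf deposit with the best qPCR ratio through three or four dilution series to 10^-7. Experience comes mostly from one warmer spring, so check identity against your mat as well as purity.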